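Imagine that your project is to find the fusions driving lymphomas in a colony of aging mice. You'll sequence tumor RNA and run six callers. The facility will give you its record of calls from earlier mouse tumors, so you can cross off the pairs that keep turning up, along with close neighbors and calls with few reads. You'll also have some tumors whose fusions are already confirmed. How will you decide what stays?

Most of you will say that you'd vote first, so the good calls are safe, and then cross things off. But the crossing-off step never looks at the vote. If a real fusion looks common in the old record, out it goes, with all its supporters. We know this from one human fusion in a synthetic control. How often it happens in mice is something you'll have to check.

So write down the known pathogenic pairs, and let them past the filters whenever two or more callers agree. If only one caller sees a listed pair, review it separately. Confirm anything you rescue by an independent test.

What about a driver nobody has listed? It has no protection, and that's why your confirmed tumors matter. Use them to choose your vote threshold. Then run them, and diluted controls, three times: unfiltered, filtered, and filtered with the exemption. For every casualty, look up frequency, gene spacing and reads to find the filter responsible. Even if they all survive, keep the exemption.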